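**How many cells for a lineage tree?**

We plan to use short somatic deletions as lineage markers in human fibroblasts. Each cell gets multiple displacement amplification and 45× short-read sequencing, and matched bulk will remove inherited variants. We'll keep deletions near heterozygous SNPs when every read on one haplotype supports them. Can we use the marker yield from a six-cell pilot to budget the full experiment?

**Best answer**

That yield depends on the words "every read", which give a single observation a veto. Real cases often fall short of an all-or-nothing requirement, and since nobody examines the rejects, the loss passes for scarcity. Biochemists meet this when they insist that two proteins each pull the other out of an extract. Real partners often work in only one direction, possibly because the tag used for capture is buried.

Your veto belongs to any deletion read that mismapping or mis-clipping makes look like reference. Expect to lose about 30% of true deletions. Related cells would seem to lack shared markers, and you might buy extra sequencing to replace information you already had.

Before budgeting, allow one non-supporting read on the deletion haplotype, while requiring at least two supporting reads there and none on the other. This admits more amplification chimeras, so calibrate each cell. Divide the candidates at each support count by the genomic positions with that many phaseable reads, and fit a constant plus a decaying exponential, which represents errors. Take the lowest support threshold leaving under 10% estimated false calls, and budget from the markers that reach it.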